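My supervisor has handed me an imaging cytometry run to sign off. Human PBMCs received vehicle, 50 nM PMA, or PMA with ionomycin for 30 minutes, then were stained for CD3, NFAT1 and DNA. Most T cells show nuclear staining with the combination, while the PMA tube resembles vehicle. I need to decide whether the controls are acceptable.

The protein stained here is NFAT1, whose nuclear entry depends on calcium and calcineurin. Had we measured IκBα or phospho-p65, unchanged T cells would send me checking reagent, temperature and fixation, because PMA alone should activate NF-κB in nearly all of them by 30 minutes. But PMA does not supply the calcium signal that NFAT1 needs, so the ordinary explanation, missing ionomycin, is right. I will use the combination as the positive control, score nuclear localization against vehicle, and accept the controls.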